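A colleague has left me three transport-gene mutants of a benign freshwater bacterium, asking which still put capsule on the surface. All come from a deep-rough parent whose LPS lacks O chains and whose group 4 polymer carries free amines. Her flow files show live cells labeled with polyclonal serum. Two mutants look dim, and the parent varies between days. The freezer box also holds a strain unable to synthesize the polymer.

Each fluorescence value records the capsule that a cell exported and then kept through repeated washing. A loosely attached coat can be partly lost along the way, so these dim samples do not yet demonstrate an export defect.

I will repeat the experiment with fixation ahead of all washes. That means gently pelleting mid-log cells once, taking them up at 2 × 10^7 per mL in amine-free PBS containing 0.5% formalin, and rotating them overnight at room temperature. Next day I can wash, stain and subtract each secondary-only mean. The polymer's amines probably let formaldehyde tether it, and reacting them need not abolish polyclonal binding.

As this is established for only one polymer, several parent cultures will first be stained both ways, with the nonproducer and preimmune serum as controls. I want higher, steadier parent staining and negative controls; a weaker signal would mean trying less time in formalin. Transport mutants may hold polymer in the periplasm, so I must also verify that fixed cells keep out an antibody to a periplasmic protein.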